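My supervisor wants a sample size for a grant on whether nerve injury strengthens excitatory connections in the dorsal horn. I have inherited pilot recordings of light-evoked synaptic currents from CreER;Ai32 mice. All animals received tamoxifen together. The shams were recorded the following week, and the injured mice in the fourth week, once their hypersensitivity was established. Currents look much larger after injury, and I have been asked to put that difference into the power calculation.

I cannot use this effect size, because injury is confounded with time since recombination. Photocurrent can grow roughly tenfold between weeks one and three, probably as opsin accumulates. The sham interneurons may simply have stayed below threshold. Dividing by photocurrent would not repair this, since a cell that never spiked tells me nothing about its synaptic strength.

I need a new pilot with both groups recorded at the same interval, no earlier than three weeks after tamoxifen. Evidence for that figure is limited to one line, so I will track our own peak currents over time with 500 ms of light at −70 mV.

In each group I will also check how reliably and punctually labelled cells fire from rest at 0.1, 2 and 10 Hz, under our usual illumination. Equal photocurrents do not ensure equal spiking. After that, I can collect synaptic responses to ten 5 ms pulses, ten seconds apart. I will base the sample size on the between-animal variation in those data and the smallest difference worth detecting.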